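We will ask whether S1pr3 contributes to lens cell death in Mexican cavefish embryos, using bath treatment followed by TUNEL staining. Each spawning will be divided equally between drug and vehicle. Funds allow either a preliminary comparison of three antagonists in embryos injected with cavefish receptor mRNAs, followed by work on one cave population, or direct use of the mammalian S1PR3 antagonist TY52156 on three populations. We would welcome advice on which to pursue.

Variation between spawnings is already handled by splitting each one. My concern is the identification of a receptor through a reagent characterized in a remote relative. Selectivity may not be conserved over that distance, with protein divergence and drug access as likely but unproven reasons. Three populations could then agree perfectly while all reporting on the wrong subtype.

In zebrafish embryos, TY52156 at 100 µM behaves as a selective S1pr1 antagonist. VPC23019 apparently blocks four subtypes at 50 µM, and JTE013 at that concentration leaves S1pr2 overexpression uncorrected. Cavefish need not follow either zebrafish or mammals.

I therefore support the first option. Inject each receptor's mRNA separately at the one-cell stage, including subtypes the drugs supposedly spare, and establish reproducible phenotypes. Compare affected fractions under each drug and vehicle. Advance only a compound and dose that rescue S1pr3 alone, and verify any lens result by CRISPR knockout.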